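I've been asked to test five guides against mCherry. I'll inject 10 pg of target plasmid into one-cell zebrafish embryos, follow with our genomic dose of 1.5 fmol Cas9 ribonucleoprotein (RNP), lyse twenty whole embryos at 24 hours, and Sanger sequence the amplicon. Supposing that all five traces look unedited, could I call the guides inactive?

Each trace will be one average over copies that may have had very different chances to respond. Combining unlike parts can erase a strong effect in any one of them. Neurons firing at two opposite points of a stimulation cycle, for instance, score as unresponsive when their spike timings are averaged.

Nothing cancels in my tube, but something could dilute. Cutting and repair happen mainly in nuclei, so plasmid left in the cytoplasm probably stays unedited. Good guides could sink below Sanger's detection limit, and blank traces wouldn't justify discarding them.

Whole-embryo lysis can mask plasmid indels, so I'll isolate nuclei before extracting DNA. Keeping everything ice-cold, I'll homogenise the washed embryos, pellet at 10,000 × g, then spin the resuspended pellet through 1 M sucrose twice, at 5,000 × g for 8 minutes. Plasmid targets also call for about twice the genomic dose, so I'll inject 3 fmol of RNP.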